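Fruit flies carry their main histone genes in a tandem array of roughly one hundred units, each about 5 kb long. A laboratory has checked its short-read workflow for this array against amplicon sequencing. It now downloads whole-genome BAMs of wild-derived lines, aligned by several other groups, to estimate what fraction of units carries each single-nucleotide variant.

The natural first attempt is to extract the array's reads from each download and realign them to one unit. Consider what that measures.

At one position, let R genuine array reads be extracted, with variant fraction p. Let M reads from similar sequence elsewhere also be extracted, with fraction q showing that base. The observed fraction is

f = (Rp + Mq)/(R + M).

If p = 0 and q = 1, just 2% foreign reads produce a false 2% variant. Selective loss of genuine reads also shifts p. All these quantities depend on the first genome alignment, which later realignment cannot undo.

Therefore, unless headers show your exact pipeline, group each entire BAM by read name, convert it to paired FASTQ, and remap to the whole genome with your validated aligner, version, options, and reference. Then extract within strict boundaries, keeping multimappers, realign to one unit, and call down to about 1%. Flag positions where reference copies differ.

The effect's size in flies is unestablished. Process a subset both ways, skip remapping only if calls match, and check accuracy against amplicons.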